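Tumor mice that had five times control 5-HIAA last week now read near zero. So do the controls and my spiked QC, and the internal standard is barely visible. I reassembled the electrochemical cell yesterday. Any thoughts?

The reassembled cell is the likely culprit. Losing the QC and internal standard together makes this an analytical failure, so these results say nothing about your mice. Keep the remaining samples frozen and inject a fresh, unextracted mix of 5-HIAA and internal standard, comparing peak areas and background current with last week's.

If the peaks are tiny and the background is near zero, suspect a connection or setting. Check that the cell is on and that the potential and range have not reset. Glassy carbon typically runs at about +0.65 to +0.75 V against Ag/AgCl, but use your method's value. Then switch the cell off and reseat the leads, making sure none is swapped.

If the background is noisy, drifting or overloaded, look for trapped air or a bad reference electrode. With the cell off, flush with degassed mobile phase, clear any bubble at the reference tip, and refill or replace the reference if it dried out. Check for a leaking, creased or misaligned gasket too.

If the background is steady but the response stays low, the working electrode may carry polishing residue or grease. Clean it as the manufacturer directs, repolishing only if it is a polishable type, and let it equilibrate for several hours or overnight. If that fails, a dummy cell will test the electronics, and a spare cell will settle whether yours is faulty.

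Should the fresh standard look normal, the cell is fine, and you should remake the preparation reagents and extract a new QC. If even a good cell gives no peaks, check that the injector is delivering sample.

Once the response returns, recalibrate and pass the QC before rerunning fresh aliquots, since 5-HIAA degrades in the autosampler. Don't try to rescue this run with internal standard ratios.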